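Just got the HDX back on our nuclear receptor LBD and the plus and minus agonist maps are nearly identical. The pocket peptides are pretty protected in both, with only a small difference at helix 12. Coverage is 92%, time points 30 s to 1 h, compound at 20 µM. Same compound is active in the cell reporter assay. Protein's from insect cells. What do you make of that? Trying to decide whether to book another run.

My best bet is that your apo protein already holds an insect cell lipid, which would protect the pocket in both samples. I'd hold off booking.

Check by native MS or by LC-MS of an organic extract. If it's occupied, strip it with Lipidex, refold, or try E. coli expression, then confirm binding by thermal shift.

If it's empty, the compound may be insoluble, diluted below saturation during labeling, or active in cells through a metabolite. Test it alongside a known agonist. Alternatively, the pocket may exchange too slowly to show differences within an hour, and the helix 12 change could be real if it exceeds replicate scatter.

Once binding is confirmed, rerun with compound in the D2O, added 10 s and 4 h points, and a coactivator peptide condition.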